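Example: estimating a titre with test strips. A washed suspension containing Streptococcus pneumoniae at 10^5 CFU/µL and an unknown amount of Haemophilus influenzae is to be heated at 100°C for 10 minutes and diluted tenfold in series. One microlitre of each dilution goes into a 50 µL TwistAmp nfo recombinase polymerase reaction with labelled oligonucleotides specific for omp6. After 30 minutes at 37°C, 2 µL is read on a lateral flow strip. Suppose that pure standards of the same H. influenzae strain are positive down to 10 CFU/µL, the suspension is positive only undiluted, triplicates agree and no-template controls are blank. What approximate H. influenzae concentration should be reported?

Report roughly 10 CFU/µL of H. influenzae, as an order-of-magnitude estimate with a working range of about 10 to 100 CFU/µL.

The undiluted suspension is positive, so it contains at least about as much target as the assay can detect, which the standards put at 10 CFU/µL. The tenfold dilution is negative, so it falls below that limit, placing the original below about 100 CFU/µL. Agreeing triplicates show that the endpoint is reproducible, and blank controls argue against contamination or primer artefacts.

The standards are pure, so could the large excess of pneumococci be suppressing amplification and making the titre look low? One microlitre carries about 10^5 CFU, and a genome of roughly 2 million base pairs weighs about 2 fg. That gives roughly 0.2 ng of DNA, or perhaps 1 ng allowing for chains and dead cells. Background DNA generally needs to reach hundreds of nanograms or more to hinder a 50 µL recombinase reaction. The cells have also been washed, and their tiny mass contributes negligible debris. Moreover, a true titre above 100 CFU/µL would have to be hidden in the tenfold dilution, where the background is ten times smaller still. The pure standards are therefore a fair comparison.

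Tenfold steps and a yes-or-no strip allow no finer precision, so the result is recorded as approximately 10 CFU/µL, and below 100 CFU/µL.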